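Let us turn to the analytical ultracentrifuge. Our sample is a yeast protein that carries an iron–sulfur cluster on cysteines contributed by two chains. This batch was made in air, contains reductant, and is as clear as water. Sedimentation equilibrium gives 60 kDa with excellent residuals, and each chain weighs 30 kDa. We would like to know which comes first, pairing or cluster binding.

However good that mass is, it cannot say what joins the chains. A colorless stray metal, such as zinc, can occupy the cluster's place and pair up every molecule. So spin three more samples. Use protein stripped overnight with 100 mM dipicolinic acid, a folded mutant with alanines replacing the bridging cysteines, and stripped protein given its cluster anaerobically after chelator removal. If the first two are monomers and the third contains colored dimer, cluster binding drives pairing. Trusting the original run would have given you the order backward.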